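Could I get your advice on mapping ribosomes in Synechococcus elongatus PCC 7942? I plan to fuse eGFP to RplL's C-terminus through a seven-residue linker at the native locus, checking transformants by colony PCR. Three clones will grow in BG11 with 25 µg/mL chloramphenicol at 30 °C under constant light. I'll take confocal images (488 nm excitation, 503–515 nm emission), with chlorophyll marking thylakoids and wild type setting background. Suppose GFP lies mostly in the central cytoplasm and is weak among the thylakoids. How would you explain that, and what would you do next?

Let's draw the cell as concentric thylakoids around a central cytoplasm. The gaps between membranes are crowded with phycobilisomes, leaving little room for a ribosome roughly 20 nm across. We would therefore expect ribosomes mainly in the centre.

Could we be seeing cleaved GFP or unassembled RplL? Either could contribute, but it would need to supply much of the fluorescence to change our reading. We are expressing an abundant ribosomal protein from its native locus, with a short linker and no evident reason for extensive cleavage. These smaller species should also enter the thylakoid region more easily than ribosomes, so a modest free pool would tend to weaken the contrast.

Could pigments be hiding peripheral GFP? Absorption across a fraction of a micrometre at these wavelengths is modest, and light from the centre must cross the same layers, so that is unlikely to create the pattern.

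We would conclude that ribosomes lie mostly in the central cytoplasm and are largely excluded from the thylakoid stack. This suggests that thylakoid proteins are translated at the innermost membrane surface, although GFP does not tell us which ribosomes are active. Next, we would confirm full segregation and normal growth, then use an anti-GFP immunoblot and a sucrose gradient to verify an intact fusion travelling with 50S subunits, 70S ribosomes and polysomes. We could then compare radial GFP and chlorophyll profiles with FISH for psbA or psaA, using puromycin to ask whether the transcripts' positions depend on translation.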